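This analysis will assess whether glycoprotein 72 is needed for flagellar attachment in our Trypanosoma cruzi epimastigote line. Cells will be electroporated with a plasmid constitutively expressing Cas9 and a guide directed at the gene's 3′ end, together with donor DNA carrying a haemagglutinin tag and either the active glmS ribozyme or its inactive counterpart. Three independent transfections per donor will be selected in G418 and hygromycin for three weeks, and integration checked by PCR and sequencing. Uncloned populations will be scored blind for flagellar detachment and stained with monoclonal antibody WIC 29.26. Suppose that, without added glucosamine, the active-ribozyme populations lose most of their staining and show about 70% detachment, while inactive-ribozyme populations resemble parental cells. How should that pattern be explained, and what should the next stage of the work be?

The glmS ribozyme responds to intracellular glucosamine-6-phosphate, which the parasite makes through its own hexosamine pathway. Omitting glucosamine therefore does not guarantee an off state. If the endogenous pool is sufficient, the ribozyme will cleave the tagged transcript continuously and deplete GP72 during selection.

Off-target Cas9 cutting could in principle damage another attachment gene, particularly with constitutive expression. However, both sets of populations carry the same Cas9 and guide, and the inactive donor also controls for the tag, altered 3′ region and drug selection. Unintended damage would have to dominate three independent active-ribozyme populations while sparing all three controls, which is very unlikely.

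WIC 29.26 recognises a carbohydrate epitope, so lost staining could reflect altered glycosylation rather than lost protein. Yet the donors differ only in ribozyme activity, and no glucosamine was added to disturb sugar metabolism. There is little reason for a general glycosylation defect in just one set. If GP72 were not being depleted, both should resemble the parent, and if it were dispensable, staining could fall without detachment. The roughly 30% of cells with attached flagella could reflect partial knockdown or remaining untagged alleles in uncloned populations.

The best explanation is constitutive, ribozyme-dependent GP72 knockdown driven by endogenous glucosamine-6-phosphate, supporting a requirement for GP72 in flagellar attachment. The next stage is to clone the lines, confirm tagging of all alleles, and compare GP72 transcript and haemagglutinin-tagged protein between active and inactive lines. Restoring attachment with a ribozyme-free, guide-resistant copy would complete the argument. A glucosamine titration can test for further depletion, but these lines should be treated as constitutive knockdowns, and experiments needing timed depletion will require another system.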